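When does "I saw none" mean "I came too late"? Two things I've read bear on this. Lotilaner, an insecticide, inhibits a fly receptor channel, yet on first contact alongside a weak activating signal it enlarges the current. The explanation is uncertain, and measurements after pretreatment miss the boost altogether.

The other concerns bacteria that make pyomelanin. The building block of this pigment can peak as browning starts, then dwindle, probably by oxidation, while the colour deepens. The darkest flask may test negative. I see no shared mechanism, only an opening phase that is finished before the customary measurement.

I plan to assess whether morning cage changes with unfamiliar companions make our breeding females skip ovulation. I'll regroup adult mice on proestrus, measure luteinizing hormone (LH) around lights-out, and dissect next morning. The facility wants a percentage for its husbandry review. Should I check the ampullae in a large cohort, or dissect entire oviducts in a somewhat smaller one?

My equivalent of the dark flask is the morning ampulla, which early oocytes may already have left. I'd report too many skipped ovulations, and extra mice wouldn't remove that bias. Unlike the vanished current or precursor, though, my evidence may be lying a little further on.

I'll take the smaller cohort. After proestrous stress, some mice with flat evening LH and empty ampullae have downstream oocytes, apparently ovulated early. Whether regrouping does this needs checking. I'll collect 16 to 17 hours after the expected peak, confirm swollen ampullae in controls, and needle open every oviduct whose ampulla is empty. My sheet will have columns for position and number, and I'll score ovulation as undetected only after searching both sides completely.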